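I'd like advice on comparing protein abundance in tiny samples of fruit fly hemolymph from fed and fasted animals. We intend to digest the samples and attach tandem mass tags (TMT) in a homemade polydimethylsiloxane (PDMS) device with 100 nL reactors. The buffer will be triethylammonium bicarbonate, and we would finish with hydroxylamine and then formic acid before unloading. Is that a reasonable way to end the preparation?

TMT samples quenched with hydroxylamine and then treated with formic acid inside PDMS develop bubbles, which can block flow, and the channels darken. This is known from one chip design, and its extent in yours is uncertain, but don't count on escaping it.

Substitute Tris, which consumes excess tag and prevents both effects with your buffer and acid unchanged. Give each labeled digest 20 nL of 200 mM Tris and an hour to react. Only then bring it to 5% formic acid with a 10% stock, and finish with 55 minutes at 40 °C.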